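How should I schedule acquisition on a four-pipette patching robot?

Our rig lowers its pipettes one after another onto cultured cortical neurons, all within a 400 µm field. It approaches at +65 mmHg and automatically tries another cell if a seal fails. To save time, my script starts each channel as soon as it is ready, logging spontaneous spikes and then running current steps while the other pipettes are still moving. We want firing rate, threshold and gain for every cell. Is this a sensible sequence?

Use one shared timer, and hold all measurements until 10 minutes after the last seal or attempt by any pipette. Five minutes is the minimum.

Each landing stimulates the culture through fluid outflow and membrane indentation. A calcium wave spreads at around 50 µm/s and can travel some 700 µm, covering your whole field. Neurons that respond remain easier to fire for minutes, with evoked firing up by about a quarter early on. Your script measures during that period. Loading the pipettes with bath solution will not prevent the wave, and TTX or synaptic blockers will not contain it. A software check on input resistance or capacitance is blind to it, since neither changes.

Program this sequence instead.

1. Lower the approach pressure as far as clean tips allow. This weakens the response, although even zero pressure does not abolish it.
2. Save the voltage of every cell already in whole-cell mode during later approaches. Flag depolarizations lasting tens of seconds whose delay is about the distance divided by 50 µm/s, even without spikes.
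3. Release pressure, seal and store a timestamp.
4. Reset the shared timer at every approach, including failed retries.
5. Wait the full delay in every condition, keeping that stretch out of the baseline. Hold cell-attached channels too.
6. Acquire spontaneous activity, followed by current steps.

The timing rests on limited evidence from dense, mature rat cortical cultures at room temperature, and extending it from neighbors to the sealed cell is precautionary. Validate it with two pipettes. Let one cell recover, measure its threshold and firing-versus-current curve, then repeat about 2, 5 and 10 minutes after the second seal. Compare flagged cells with their own baselines, separately from the rest, because pooling dilutes the shift. Also bin cell-attached spikes by minute. Your delay is adequate once threshold and gain are back and the rate is flat.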